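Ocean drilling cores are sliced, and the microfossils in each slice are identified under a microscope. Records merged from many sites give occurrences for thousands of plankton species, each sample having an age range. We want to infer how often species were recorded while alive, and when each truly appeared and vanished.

A species lasting d, recovered at rate q, leaves about qd records, so rates and lifespans must be estimated jointly. Thousands of lifespans call for PyRate's Gibbs sampler. Adding Gamma heterogeneity (-mG) lets sparse records mean either brief life or poor recovery. This more complex model may mix poorly, leaving individually steady chains at very different q. Therefore omit -mG, accepting that species differences go unmodelled, and Gibbs should nearly duplicate Metropolis-Hastings. The risk for cores is unmeasured, so compare samplers on a subset and overlay ten age-randomised replicates' preservation rates before pooling.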